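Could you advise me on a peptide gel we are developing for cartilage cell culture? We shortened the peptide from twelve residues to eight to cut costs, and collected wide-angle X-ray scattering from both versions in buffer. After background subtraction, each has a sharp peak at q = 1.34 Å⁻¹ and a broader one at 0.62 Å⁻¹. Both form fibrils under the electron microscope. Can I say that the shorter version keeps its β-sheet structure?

Yes, and the standard assignment will do. Start by converting the positions with d = 2π/q. The sharp peak corresponds to 4.7 Å, the separation of hydrogen-bonded strands. The broader one corresponds to about 10 Å, an ordinary distance between stacked sheets.

Interpretation gets harder when a shortened peptide lacks the strand reflection, perhaps showing a peak near 6 Å in its place. Sheets can survive in a different packing that gives no strand peak, so infrared spectroscopy is then needed before anyone declares them lost. Your eight-residue peptide has the strand reflection, so that concern does not apply.

Plot the two subtracted curves together, fit each peak over a local baseline, and tabulate the spacings with their uncertainties. Put the micrographs alongside them. You can then write that both peptides form fibrils with spacings characteristic of stacked β-sheets, and that shortening leaves those spacings essentially unchanged. There is no reason to invoke an unusual lattice, and you can move on to testing the cheaper gel with your cells.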